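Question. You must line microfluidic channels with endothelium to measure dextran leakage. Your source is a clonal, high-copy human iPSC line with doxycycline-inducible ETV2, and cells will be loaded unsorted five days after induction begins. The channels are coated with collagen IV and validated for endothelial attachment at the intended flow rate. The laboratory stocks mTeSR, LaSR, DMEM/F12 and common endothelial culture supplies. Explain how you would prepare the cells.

Model answer. Detachment under flow is the obvious concern, but the channels are already validated for attachment. The weaker point is that the product of a forced conversion goes into an assay unpurified. The completeness of such conversions can depend on what the cells are fed, and any that fail to convert become part of the measurement.

Here, leftover non-endothelial cells could interrupt the lining, making the endothelium seem leakier than it is. LaSR looks appropriate because it supports endothelial differentiation through mesoderm, yet with direct ETV2 induction it can leave some 70% of cells outside the CD31+CD144+ gate. Even mTeSR can leave a fifth.

For unknown reasons, plain DMEM/F12 can give much higher purity, above 90%, and adding insulin erodes that advantage. I would seed 200,000 cells/cm² on Matrigel and, the following day, begin three days in DMEM/F12 containing only 1 µg/mL doxycycline. Because laboratories report mixed outcomes, I would check day 3 purity by flow against wells induced in the other two media. The expected cell loss is recovered over two days on collagen IV, in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, before loading the channels.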